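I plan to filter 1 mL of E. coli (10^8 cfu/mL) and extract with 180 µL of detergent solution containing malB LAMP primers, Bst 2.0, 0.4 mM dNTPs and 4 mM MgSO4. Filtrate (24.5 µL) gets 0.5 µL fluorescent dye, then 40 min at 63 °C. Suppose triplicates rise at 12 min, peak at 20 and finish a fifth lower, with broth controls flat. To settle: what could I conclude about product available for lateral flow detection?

The notable detail is the loss of a fifth of the fluorescence after the 20 min peak. Could product be disappearing? That would require DNA degradation, but Bst 2.0 lacks exonuclease activity, and any nuclease carried over from the cells would have to work at 63 °C in detergent on a very large mass of DNA that had just accumulated readily in its presence. A late sag is much more simply explained optically: magnesium pyrophosphate precipitates and scatters light, and the dye can bleach or change its response as the reaction chemistry shifts.

Even taken literally, a 20% loss would hardly matter. With 0.4 mM dNTPs, a completed 25 µL reaction should contain roughly micrograms of DNA, while strips typically detect nanograms.

The rise at 12 min in all triplicates, with flat broth controls, indicates template-dependent amplification that is essentially complete by 20 min. There should be ample product for lateral flow detection, using suitably labelled primers, at any time from then to 40 min.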